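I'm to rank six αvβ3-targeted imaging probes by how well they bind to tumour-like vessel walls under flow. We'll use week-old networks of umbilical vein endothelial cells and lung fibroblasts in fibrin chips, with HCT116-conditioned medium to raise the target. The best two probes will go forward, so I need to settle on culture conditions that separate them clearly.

A probe that never enters a vessel will look like a poor binder. That rules out simply maximising αvβ3, which keeps increasing with dose in plates. At half conditioned medium or more, networks grow into extreme shapes with unreliable flow, though I have no failure rate to put on that. One-third already nearly triples the plate signal and leaves networks perfusable.

I'll start there, with zero and one-half alongside, and examine width and dextran filling on day seven. I'll screen at the fraction that gives altered vessels with dependable flow.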